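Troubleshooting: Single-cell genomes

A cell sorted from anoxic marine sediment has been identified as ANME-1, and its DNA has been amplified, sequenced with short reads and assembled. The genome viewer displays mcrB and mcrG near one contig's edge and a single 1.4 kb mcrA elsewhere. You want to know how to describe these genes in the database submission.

Search the unannotated DNA between mcrG and the contig edge against full-length ANME-1 McrA in six frames, and inspect the short gene for flanking XerC/XerD-type integrases. Finding both a fragment and those integrases suggests an interrupted mcrBGA operon plus a separate truncated copy. Even within one cell, similar copies can break assembly, and gene callers may overlook the remnant, undercounting mcrA. If too little DNA remains, report copy number as unresolved. Evidence comes only from metagenomes, and amplification makes coverage unreliable, so confirm the junctions by PCR.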